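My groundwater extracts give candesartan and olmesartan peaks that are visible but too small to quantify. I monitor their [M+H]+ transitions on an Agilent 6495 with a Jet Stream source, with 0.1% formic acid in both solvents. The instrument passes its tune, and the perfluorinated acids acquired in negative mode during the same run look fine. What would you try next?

Most sartans can produce about tenfold more [M+H]+ signal in a Jet Stream source with 1 mM ammonium fluoride than with 0.1% formic acid, so try that replacement. Your perfluorinated acids offer no reassurance about the eluent, because their response depends much less on this choice. Run a low, nonsaturating standard several times in each eluent, flushing between them and allowing for shifted retention. Divide the mean fluoride area by the mean acid area for each drug. Evidence for the gain is limited, so confirm that signal-to-noise improves before switching permanently.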